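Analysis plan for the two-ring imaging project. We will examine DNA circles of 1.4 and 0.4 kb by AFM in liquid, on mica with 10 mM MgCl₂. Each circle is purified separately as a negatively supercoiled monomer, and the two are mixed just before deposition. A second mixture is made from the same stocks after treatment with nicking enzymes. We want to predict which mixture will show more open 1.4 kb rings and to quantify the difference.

We predict that the nicked rings will be more open. That order can reverse in small right-handed catenanes on Mg²⁺ mica, where few plectonemes survive and interlinking induces a positive loop that negative supercoiling opposes. Our circles are only mixed, so there is no link to induce such a loop.

We will therefore count self-crossings per isolated large ring, blind to treatment, and compare the means and crossing-free fractions across depositions. Extra crossings will be read as supercoiling in the usual way, although adsorption may leave the difference modest.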